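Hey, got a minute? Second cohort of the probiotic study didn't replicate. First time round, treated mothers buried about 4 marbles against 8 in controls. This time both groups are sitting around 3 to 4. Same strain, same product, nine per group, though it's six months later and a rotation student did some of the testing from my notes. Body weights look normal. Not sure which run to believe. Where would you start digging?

Start with the controls, because they are what moved. They fell from 8 to 3 or 4 while the treated mothers stayed put, so the second run may have had little room to show an effect. I would not trust either run alone yet, as nine per group is also small enough for the first to have been lucky.

These are the causes I would check, in order:

- Testing or scoring drifted. Split the second cohort by tester. If your controls still buried about 8 and the student's did not, you have a strong lead, though numbers will be small. Ask where the pups were, a step easily left out of notes. Nursing B6 mothers can bury almost nothing with their litter present, in a home or novel cage, which would hide any reduction. Have the student demonstrate the test, watching handling, habituation, bedding depth and what counts as buried. Rescore any photographs from both runs blind.
- The conditions changed. If counts are low for both of you, compare bedding type and batch, cage size, lighting, time of day and room noise. Bedding is particularly worth checking, since it affects how easily marbles disappear.
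- The mothers differed. Compare postpartum day, parity, litter size, time away from pups and supplier barrier, and match these next time.
- Controls picked up the probiotic. This would fit both groups looking treated, and is more plausible if they shared gloves, dosing equipment or test bedding. Strain specific qPCR on stored faeces would check it. Handle controls first and use separate equipment.

A dead batch of product would not explain this by itself, since both groups should then be near 8.

Before another full cohort, run a handful of untreated mothers under the original conditions, split between you and the student. If pup handling differed, test some with and some without their litters, as the effect may vary by strain. Keep removed pups warm and out of earshot, with a fixed separation time. If counts return to about 8, fix that protocol in writing and repeat with blinded scoring, balanced testers and a sample size based on a smaller effect than you first saw, probably 15 to 20 per group. If they stay low, the original baseline may have been the unusual one. Report both cohorts either way.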